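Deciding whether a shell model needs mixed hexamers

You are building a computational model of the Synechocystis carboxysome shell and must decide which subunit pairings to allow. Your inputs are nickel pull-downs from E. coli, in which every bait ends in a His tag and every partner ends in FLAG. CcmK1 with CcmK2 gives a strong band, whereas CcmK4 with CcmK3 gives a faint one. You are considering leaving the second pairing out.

Each band arises from partner carried by recovered bait, so it reflects tagging as well as association. C-terminally tagged CcmK4 appears to be proteolysed, and same-end tags can weaken the signal.

Before excluding the pairing, repeat it with N-terminally His-tagged CcmK4 and C-terminally FLAG-tagged CcmK3. Confirm intact bait, and compare against co-expressed His- and FLAG-tagged CcmK4. For untested pairs, screen all four tag-position combinations against an equivalent control before fixing the construct.

Treat the bands as qualitative. Co-purification supports allowing a pairing, but does not prove its presence in native shells.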